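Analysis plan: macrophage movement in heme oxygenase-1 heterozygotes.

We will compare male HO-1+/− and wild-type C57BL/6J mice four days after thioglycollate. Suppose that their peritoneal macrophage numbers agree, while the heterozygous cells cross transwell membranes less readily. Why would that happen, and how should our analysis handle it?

This genotype does combine ordinary day-4 numbers with reduced motility, and the reason is unsettled. Slower arrival may offset slower departure, or thioglycollate may recruit strongly enough to overwhelm a partial defect.

We will therefore inject 1.25 µg LPS or PBS intraperitoneally on day 4 and count F4/80-positive cells four hours later. LPS substantially depletes them in wild types, without clearly doing so in heterozygotes. We will compare those declines through the genotype-by-treatment interaction. Regardless of that result, we will run transwells on LPS-unexposed macrophages and base our motility conclusion on them.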